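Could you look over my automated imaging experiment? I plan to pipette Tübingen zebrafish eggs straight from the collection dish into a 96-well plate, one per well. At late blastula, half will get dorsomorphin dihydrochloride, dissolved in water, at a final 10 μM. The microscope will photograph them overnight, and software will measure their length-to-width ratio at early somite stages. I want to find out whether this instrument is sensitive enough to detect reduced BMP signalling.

The change that matters most is to take the chorions off before dosing. Your treatment moderately dorsalizes dechorionated embryos, whereas intact ones respond far less, though I am surer of the first point than the second. As planned, you could blame the instrument for missing a shape change that barely occurred.

1. Dechorionate all the embryos by one method, early enough to dose on time.
2. Transfer them with a fire-polished glass pipette into agarose-coated wells, keeping them submerged.
3. At late blastula, bring the treated wells to 10 μM, a final 1:1,000 dilution of a 10 mM water stock. Give the other wells the same amount of water.
4. Fix some identically treated siblings at 85% epiboly. Confirm by in situ hybridization that strong aldh1a2 expression spreads ventrally and the ventral patch of cyp26a1 disappears.
5. Compare elongation between the imaged groups.

Don't count on DMSO or extra drug to save you the preparation. If a plate of intact embryos ever looks unaffected, rerun it at 10 μM without chorions before judging the microscope.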